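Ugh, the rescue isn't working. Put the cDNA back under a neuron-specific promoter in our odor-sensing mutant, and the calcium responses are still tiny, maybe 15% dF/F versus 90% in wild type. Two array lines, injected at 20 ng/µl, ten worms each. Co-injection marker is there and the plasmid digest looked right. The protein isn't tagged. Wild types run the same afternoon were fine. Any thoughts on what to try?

My best bet is that the construct isn't making enough functional protein in the neuron. The marker and digest don't establish that, so I'd sequence the whole plasmid first, then inject a version with SL2::mCherry after the cDNA. That reports expression without tagging the protein.

These are the causes I'd consider, in order:

- Expression may be weak or mosaic. Image only animals with a red neuron, and add a synthetic intron and the unc-54 3' UTR if they're missing, since bare cDNAs often express poorly. Check that the promoter stays active in the mutant, as some sensory promoters depend on neuronal activity (gcy-8 in AFD, for example, is much weaker in a tax-2 null). If a reporter under your promoter is much dimmer in the mutant than in wild type, try another promoter. Your existing traces may help, because a few full responders hidden in the mean would suggest mosaicism.
- The cDNA may be faulty or the wrong isoform. Sequencing will catch point mutations and frameshifts that a digest misses. Compare it with the WormBase transcripts and try another isoform if there are several.
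- The gene may be needed in other cells or earlier in development. If the neuron is red but still unresponsive, try the native or a pan-neuronal promoter.
- The dose may be wrong. Although 20 ng/µl is reasonable, signaling proteins can impair responses when overexpressed. Try 5 and 50 ng/µl, and cross an existing array into wild type to see whether it suppresses responses.
- A background mutation may be responsible, particularly if the strain hasn't been outcrossed. Test a second allele.

The most informative parallel experiment is a genomic rescue, using a fosmid or a PCR product covering the gene with about 3 kb upstream and its own 3' UTR, at 5 to 10 ng/µl. If that works, the problem is your cDNA construct or where it's expressed. If it fails too, outcross and check whether the allele is dominant before building anything else.

For the next round, take three independent lines and image their marker-negative siblings alongside, which will make a partial rescue much easier to recognize.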